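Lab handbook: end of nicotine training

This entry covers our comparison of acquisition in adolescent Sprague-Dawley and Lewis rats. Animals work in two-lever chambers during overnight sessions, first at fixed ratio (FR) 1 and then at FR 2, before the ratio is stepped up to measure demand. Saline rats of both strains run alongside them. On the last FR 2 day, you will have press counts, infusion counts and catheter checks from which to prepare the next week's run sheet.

The customary cut removes every rat lacking a lever preference, which penalizes whichever strain discriminates later.

1. Set the intake threshold at the upper 95% confidence limit of each strain's concurrent saline mean, because long sessions yield infusions even without drug.
2. Advance all patent rats above it, whatever their lever preference, because discrimination may emerge at higher ratios.
3. Count those newly reaching 2:1 active to inactive over a preset window as late acquirers. Ignore intake now, since price lowers it.
4. Report acquisition with and without them, because supporting evidence is limited.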